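A stop codon can be reassigned to insert phosphoserine into a protein. In bacteria lacking the matching termination factor, failed insertion adds an ordinary amino acid instead, so a good yield can consist mostly of protein without phosphate.

A soil bacterium missing the first gene for an antibiotic can still protect roots, making the antibiotic seem irrelevant. Its later enzymes can finish the compound from an intermediate, which the surroundings probably supply.

In both cases, the endpoint conceals which of two paths produced it.

**Exercise**

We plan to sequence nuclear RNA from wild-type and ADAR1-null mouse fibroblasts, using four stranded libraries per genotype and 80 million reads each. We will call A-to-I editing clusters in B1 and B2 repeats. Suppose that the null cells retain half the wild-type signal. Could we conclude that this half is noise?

**Solution**

Like protein yield or root health, an A-to-G mismatch doesn't reveal its origin, so a second source could maintain it unnoticed. Here ADAR2 corresponds to the ordinary amino acid or the borrowed intermediate. Calling the remainder noise could discard real editing, particularly in intron-rich nuclear RNA.

An ADAR1 knockout cannot be assumed to lack editing. In human cells, ADAR2 can maintain almost half of repeat-cluster editing, mainly in introns. Reports are mixed, and in these fibroblasts it is a suspicion to test. Sequence an ADAR1/ADAR2 double knockout, accept clusters that lose at least 85% of their signal there, and reject unchanged ones. Also call clusters afresh in each knockout. The excess of A-to-G over control C-to-T and G-to-A clusters should vanish in the double, while any excess in the single shows real editing that survives without ADAR1.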